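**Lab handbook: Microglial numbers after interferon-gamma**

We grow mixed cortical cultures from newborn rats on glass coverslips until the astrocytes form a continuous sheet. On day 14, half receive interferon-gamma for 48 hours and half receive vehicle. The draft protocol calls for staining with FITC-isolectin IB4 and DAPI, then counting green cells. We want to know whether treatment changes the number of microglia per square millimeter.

Base the total on Iba1 staining. In these cultures, IB4 can light up round, activated microglia while leaving ramified ones barely visible against the astrocytes. Vehicle coverslips would lose the most cells, so a change of shape could pass for proliferation.

1. Fix for 25 minutes in 4% paraformaldehyde and permeabilize with 0.1% Triton X-100, because Iba1 is intracellular. Block for two hours in 2% donkey serum to reduce nonspecific binding.
2. Incubate all coverslips with rabbit anti-Iba1 overnight at 4°C. Start at 1:800 and titrate on untreated cultures until fine processes show. Anti-CD11b (OX42, 1:50) also works, since it too labels both shapes.
3. Add a Cy3 or Cy5 secondary for one hour, then DAPI. To measure the round subset, include FITC-IB4 in buffer containing calcium, which supports binding.
4. Photograph at least ten random fields per culture at fixed settings. Never select them by lectin signal, which would favor activated patches.
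5. Count every nucleus inside an Iba1-positive body, so that shape cannot affect the total.
6. Tally round, IB4-bright cells separately, judging brightness against nearby astrocytes. Calibrate size and intensity limits on coded, hand-scored images, then lock them. Lowering the threshold to chase dim cells admits background too.
7. Report total density and the round fraction, meaning round, IB4-bright, Iba1-positive cells divided by all Iba1-positive cells. Compare sister cultures stained together to limit batch effects, and support activation claims with MHC II or IL-6.
8. Score double-stained vehicle coverslips by lectin first, then reveal Iba1 and calculate the share detected for each shape. Sugar-competition and no-lectin controls cannot expose missed cells.

The evidence for this loss is qualitative, so step 8 tells you its size in our hands. Use IB4 alone for totals only if it matches Iba1.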